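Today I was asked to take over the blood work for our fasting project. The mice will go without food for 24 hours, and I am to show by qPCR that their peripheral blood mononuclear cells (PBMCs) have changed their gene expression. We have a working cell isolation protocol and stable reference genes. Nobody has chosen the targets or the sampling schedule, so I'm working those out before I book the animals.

Mouse and human PBMCs don't report a fast through all the same genes. People show increases in the PPARα targets CPT1A, SLC25A20 and PLIN2. In mice at 24 hours, the first two lack a clear increase and Plin2 actually declines. Nobody knows why, though the stage of fasting may contribute. Borrowing the human panel would therefore set me up for a false negative.

First, I'll make Srebf1, Insig1 and Scd1 my targets. They belong to the SREBP-1 lipid synthesis program, which quiets as insulin drops. Success means that all three go down. This is my most important decision.

Second, I won't add liver markers without testing them in PBMCs. Lpcat1, Vav3 and Inpp5a climb in fasted liver but sink or stay level in these cells.

Third, I need a baseline from mice that have eaten, or the decrease may already be under way. I'll bleed them two hours after lights-on, then repeat at that hour about a week later, at the end of the fast.

Fourth, I'll pilot everything. The evidence comes from young adult male C57BL/6 mice, and other groups have had mixed results. I need to see the decreases in our animals, learn their size and make sure fed expression leaves room to measure them.

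Fifth, I'll document the fast separately. Glucose and insulin should be down, β-hydroxybutyrate should be close to 1 mM, and the mice should be about 13% lighter.

Sixth, I'll calculate ΔCt = target Ct − mean reference Ct, then ΔΔCt = fasted ΔCt − fed ΔCt. I expect 2^(−ΔΔCt) under one for the group, allowing for smaller drops in animals with low starting expression.

If the physiology and my three genes agree, I'll call the response confirmed, whatever Cpt1a does. If the genes don't budge despite a verified fast, I'll look into baseline feeding, detection limits and the mix of cells.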